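On a coated membrane with 0.4 µm pores, colon cells form a healthy sheet under air. The sheet disintegrates when its upper side loses oxygen and meets bacteria, whereas one grown on a collagen film over larger pores holds together. A trial in air would never reveal the film's value.

Intestinal organoids can conceal a compound's value in a similar way. Given a day after passaging, it strengthens the induction of repair-associated stem cells. Given to settled cultures, it seems useless, probably because the regulator that it sustains has gone quiet. In each case, a verdict reached under quiet conditions misses what the factor does alongside a further stress or signal.

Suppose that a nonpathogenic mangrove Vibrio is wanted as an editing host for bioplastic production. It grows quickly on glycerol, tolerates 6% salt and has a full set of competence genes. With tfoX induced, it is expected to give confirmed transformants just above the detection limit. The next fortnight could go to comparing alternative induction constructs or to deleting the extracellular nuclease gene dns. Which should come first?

This strain, too, is being assessed with only part of its natural context, so its capacity may be understated. TfoX replaces the chitin cue, but genes such as comEA and comM also need QstR, which often depends on sensing a dense population. TfoX with little QstR resembles the compound in a settled organoid, and the idle uptake genes resemble the film whose value goes unseen. Intact genes prove little, and blaming the nuclease could leave the real limit untouched.

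Compare constructs first. Unlike the colon sheets, these cells need no harsher challenge, because the missing signal can be expressed from a plasmid. Test empty vector, tfoX and a single inducible tfoX-qstR operon, each with 300 ng of donor bearing strain-matched 3 kb arms. Compare resistant colonies per viable cell on a log scale. Evidence is limited, but weak transformers like this are the likeliest to benefit, potentially over 100-fold. If the yield stays low, check quorum sensing with a reporter and measure competence transcripts before pursuing dns.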